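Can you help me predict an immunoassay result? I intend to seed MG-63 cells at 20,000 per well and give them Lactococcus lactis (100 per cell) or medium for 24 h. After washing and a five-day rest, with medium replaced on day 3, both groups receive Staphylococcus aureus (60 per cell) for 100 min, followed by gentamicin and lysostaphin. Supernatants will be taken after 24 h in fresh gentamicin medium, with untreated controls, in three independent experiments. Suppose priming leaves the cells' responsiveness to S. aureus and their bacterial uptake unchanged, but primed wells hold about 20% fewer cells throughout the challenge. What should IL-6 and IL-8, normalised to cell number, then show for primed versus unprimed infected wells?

Normalised IL-6 and IL-8 should be about the same in primed and unprimed infected wells, with both above the untreated controls. The raw concentrations should be roughly 20% lower in the primed wells.

The amount of cytokine in the supernatant is approximately the number of cells multiplied by what each one secretes. With uptake and responsiveness unchanged, each cell secretes the same amount, so a primed well with 80% of the cells makes about 80% of the cytokine. For illustration, if an unprimed well gave 1,000 pg/ml, a primed well would give about 800 pg/ml, and dividing by the relative cell number brings the ratio back to one. This requires the cell numbers present during the challenge, since dividing both by the 20,000 seeded would leave the gap in place.

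Could secretion left over from the L. lactis exposure lift the primed values? It would have to continue at a substantial fraction of the rate provoked by a fresh S. aureus infection, five to six days after the priming bacteria were washed off. That is unlikely. IL-6 and IL-8 messages are short-lived, and production normally subsides over hours to a couple of days once the stimulus is withdrawn. Cytokine already released is removed by the wash, the day 3 medium change and the switch to fresh gentamicin medium, so you collect only what is made in the final 24 h. Any remaining trickle should be small beside the response to infection.

Across your three experiments, expect the normalised primed-to-unprimed ratio to scatter around 1 for both cytokines.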